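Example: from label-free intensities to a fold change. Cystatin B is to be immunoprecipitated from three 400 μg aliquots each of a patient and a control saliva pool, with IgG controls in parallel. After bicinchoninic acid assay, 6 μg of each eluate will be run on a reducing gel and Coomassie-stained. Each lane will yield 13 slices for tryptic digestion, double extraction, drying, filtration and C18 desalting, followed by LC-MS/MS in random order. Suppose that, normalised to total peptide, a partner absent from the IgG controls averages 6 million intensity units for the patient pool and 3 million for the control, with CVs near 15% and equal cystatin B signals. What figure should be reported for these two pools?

Report a patient-to-control ratio of 2.0, equivalent to a log2 fold change of 1.0.

The calculation is 6 million divided by 3 million. Cystatin B signals are equal, so expressing the partner relative to the bait leaves the ratio unchanged. The partner's absence from the IgG controls supports its being recovered specifically by the cystatin B immunoprecipitation.

With so many steps between gel and instrument, could uneven peptide recovery have produced the difference? Losses certainly occur, but to create this result they would have to remove about half of the partner's signal from all three control lanes relative to the patient lanes. Both sets go through the same procedure, and losses affecting a whole lane are largely corrected by normalisation to total peptide. Erratic losses from individual slices would appear as scatter between replicates, which is only about 15% here. The equal bait signals also argue against a general recovery difference, and random injection order keeps instrument drift from tracking either group. Handling losses are therefore not a credible explanation for a twofold gap.

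The replicate scatter gives the precision. A CV of 15% with three aliquots means a standard error of about 9% for each mean. Combining the two gives about 12% for the ratio. Working on the log scale with four degrees of freedom, the rough 95% confidence interval is 1.4 to 2.8, which excludes a ratio of 1. Because the aliquots come from one pool per group, this interval describes the technical precision of the comparison between those pools.

The result can be written as: "The partner was 2.0-fold more abundant in cystatin B immunoprecipitates from the patient pool than from the control pool (three technical replicates per pool, CVs about 15%), with equal recovery of cystatin B."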